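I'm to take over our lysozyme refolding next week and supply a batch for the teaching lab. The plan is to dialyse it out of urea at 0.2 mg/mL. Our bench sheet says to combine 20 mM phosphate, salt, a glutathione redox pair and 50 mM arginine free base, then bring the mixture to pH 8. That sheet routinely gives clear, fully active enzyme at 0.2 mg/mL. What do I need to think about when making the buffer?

The free base will push this weak phosphate to around pH 10, so I'll need some acid. Bringing the pH back down can cost arginine its protection against aggregation, as happens with one chitinase, and that would matter if I had a protein with no working method. But this sheet already delivers soluble, active lysozyme at my concentration with the adjustment included. Adjusting last is therefore right. I'll dissolve everything, titrate to pH 8 and dialyse the whole batch as written.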